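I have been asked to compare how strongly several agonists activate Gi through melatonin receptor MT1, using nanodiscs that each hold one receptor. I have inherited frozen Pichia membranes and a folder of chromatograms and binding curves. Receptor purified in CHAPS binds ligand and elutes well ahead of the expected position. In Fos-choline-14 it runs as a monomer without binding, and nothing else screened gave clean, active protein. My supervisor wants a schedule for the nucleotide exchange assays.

My schedule depends on getting active monomers first. If I reconstitute the CHAPS material, I may load oligomers into the discs and attribute their signalling to single receptors.

I will combine the detergents. My instinct is to use mostly the gentle one, but a severalfold CHAPS excess would bring the oligomers back. Fos-choline-14 must match or exceed it by weight throughout purification. With those micelles present, CHAPS can preserve binding at only a fifth of its critical micelle concentration.

That means extracting in 0.25% Fos-choline-14 with 0.1% CHAPS, then running affinity and size exclusion with both at 0.1%. My buffers will contain 50 mM HEPES at pH 7.4, 500 mM NaCl, 1 µM D600 and cholesteryl hemisuccinate at one tenth of the detergent weight.

Few mixtures have been explored, so I will verify particle size by negative stain and measure saturation binding before making discs. I should budget for only about a tenth of the protein appearing active. Once a reference agonist gives exchange clearly faster than empty discs, I can start the comparison.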